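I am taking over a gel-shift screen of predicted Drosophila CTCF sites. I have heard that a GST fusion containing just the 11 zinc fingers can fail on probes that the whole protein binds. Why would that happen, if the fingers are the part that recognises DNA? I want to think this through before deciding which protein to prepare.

The observation itself is solid. At equal mass, the fingers miss some Bithorax complex sites that full-length GST-CTCF binds, while binding others. The explanation is still open. Perhaps residues beyond the fingers contribute to binding. Or perhaps less of the finger preparation is active, so that only strong sites show up. I needn't choose between these, since the full-length protein helps in either case. I can't assume the same behaviour at other loci, but I'll allow for it.

I'll prepare full-length GST-CTCF in bacteria, which give active protein, and radiolabel probes of 150–250 bp. My starting amount will be 0.2 μg of protein per reaction. Each run needs GST alone and an unrelated probe as negative controls, plus a known site as the positive.

The binding buffer will be PBS at pH 7.4 containing 5 mM MgCl2, 1 mM ZnCl2, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/μl poly(dI-dC). After 15 minutes at room temperature, I'll load a 3.5% native polyacrylamide gel and run it in TAE for 3 hours at 4 °C and 12 V/cm.

I'll read the controls first and score nothing unless they are right. A shifted candidate then goes down as bound in vitro, and an unshifted one as unbound under these conditions. If I inherit negatives obtained with the fingers, they are unresolved even where the positive control worked, because success at one site doesn't show that the fingers can detect the rest.

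Occupancy in cells is a further question. Most Bithorax sites that shift are also enriched by chromatin immunoprecipitation, but some give little or no signal, so I'll require that test before writing "occupied".

I'll start the full-length culture first and put any inherited negatives back on the probe list.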